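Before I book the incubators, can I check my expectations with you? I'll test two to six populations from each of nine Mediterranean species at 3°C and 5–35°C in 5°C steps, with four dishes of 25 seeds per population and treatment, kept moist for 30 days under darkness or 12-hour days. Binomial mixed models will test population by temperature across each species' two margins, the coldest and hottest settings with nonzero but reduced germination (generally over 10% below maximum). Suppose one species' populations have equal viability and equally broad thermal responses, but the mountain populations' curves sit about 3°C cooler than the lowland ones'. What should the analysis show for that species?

I picture two germination curves of equal height and width, with the mountain one shifted 3°C to the left. At the cold margin, mountain seeds are nearer their optimum and should germinate better. At the hot margin, lowland seeds have the advantage. Comparing margins this way relies on lots being similar in overall quality, since otherwise good lots can win at both ends. Wild seed often lacks that property, but equal viability and breadth are given here.

I next wonder whether 5°C steps could miss a 3°C shift. That would need both chosen settings to fall where the curves are nearly flat, whereas choosing reduced but nonzero germination tends to put them on the slopes. If germination falls from high to low over roughly 10°C, a 3°C shift gives a gap of roughly 20–25 percentage points. With 100 seeds per population and treatment, the binomial standard error of a difference is at most about seven points, and the interaction draws on two opposing differences. A margin far out in a tail would weaken the contrast without reversing it.

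The method also assumes that the curve falls at both ends of the tested range, and some Mediterranean seeds germinate well in the cold. Still, germination at 3°C is usually slow enough to reduce a 30-day count, so I would expect a usable cold margin, and the full temperature series will show whether there is one.

I therefore expect a population by temperature interaction with a reversal of ranks: mountain populations higher at the cold margin and lowland populations higher at the hot one. Performance at the two margins should be negatively related across populations, although with only two or three I would report the crossover itself, as a correlation would mean little. Your design should reveal that shift.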